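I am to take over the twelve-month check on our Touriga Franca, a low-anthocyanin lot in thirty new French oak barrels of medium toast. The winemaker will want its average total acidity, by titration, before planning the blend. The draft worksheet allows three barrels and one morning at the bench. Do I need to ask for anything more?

I should match the barrel count to the measurement requested, and that is total acidity. For this wine, the customary three or four barrels cover it.

I would be asking for more if the winemaker wanted free grape pigments by the Somers–Evans anthocyanin assay. In low-anthocyanin Touriga Franca a year into new French oak, those values scatter between barrels with a standard deviation around 30–50% of their mean, and pinning them to ±15% can take dozens. No pigment reading enters an acidity result, so whatever drives that scatter has no bearing on my count.

I'll pick three barrel numbers at random and sample each at mid-depth. I'll calibrate the pH meter, remove dissolved carbon dioxide, and titrate with standardized sodium hydroxide to our usual endpoint. Each barrel will give one value in grams per liter as tartaric acid. With s as their standard deviation, I'll report the mean and a 95% interval of ±4.30 × s/√3.

I'm keeping the worksheet at three barrels and booking the morning.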